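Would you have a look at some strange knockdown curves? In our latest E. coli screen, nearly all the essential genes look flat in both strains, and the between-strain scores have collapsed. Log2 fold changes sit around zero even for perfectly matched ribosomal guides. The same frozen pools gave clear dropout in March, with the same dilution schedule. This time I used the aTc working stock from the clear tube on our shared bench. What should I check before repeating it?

Check the aTc first. It is light sensitive, and a degraded stock from a clear bench tube would explain flat curves in both strains. Make a fresh stock from powder and keep it in foil-wrapped aliquots at minus 20 °C.

Take a strain with a strong essential-gene guide and compare no inducer, the bench stock and fresh aTc at your March concentration, alongside a non-targeting control. Spot serial dilutions or start broth cultures at about 1:1,000, since knockdown takes several doublings to show. If only fresh aTc inhibits growth, you have your answer.

If both stocks work, check your notes for a missed addition or concentration error, including at each back-dilution. Then check the sample sheet, because comparing two starting or uninduced samples also gives zeros. Running the March reads through today's pipeline will expose an analysis change.

If neither works, check the medium and the antibiotic that maintains dCas9, if it is on a plasmid, then retest from a fresh thaw. Independent loss of CRISPRi in both pools is unlikely.

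For the repeat, shield the cultures from light and run that essential-guide strain in parallel in the same medium, so you know induction worked before paying for sequencing.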